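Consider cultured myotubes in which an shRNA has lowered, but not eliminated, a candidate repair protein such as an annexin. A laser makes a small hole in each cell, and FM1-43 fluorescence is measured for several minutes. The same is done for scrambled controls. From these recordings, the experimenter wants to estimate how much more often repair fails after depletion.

Prompt sealing gives a low plateau, while an open wound gives a large sustained rise. Variable residual protein probably produces the shapes in between. Thus N wounded cells comprise R repaired, F unrepaired and U undetermined cells.

Taking the clear calls as correct, the failure fraction lies between F/N and (F + U)/N. Since U can approach half of N, that interval can span about fifty percentage points. Reporting F/N simply selects its bottom, and nothing justifies selecting its top.

Narrowing it requires a later observation. Cells that fail to repair tend to die and detach, but absence can be counted only at a known address. Therefore, photograph numbered myotubes on gridded glass, wound them, and count the number missing, M, one hour later. Compare M/N between groups, keeping every wounded cell in N.

All this requires fused cells, and annexin depletion can prevent fusion, so deliver the shRNA roughly eight hours after differentiation starts.

The argument assumes that detachment tracks death, and it cannot reveal slow but successful repair. Evidence from different laboratories is mixed, so test that assumption using unwounded neighbors and a viability dye.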